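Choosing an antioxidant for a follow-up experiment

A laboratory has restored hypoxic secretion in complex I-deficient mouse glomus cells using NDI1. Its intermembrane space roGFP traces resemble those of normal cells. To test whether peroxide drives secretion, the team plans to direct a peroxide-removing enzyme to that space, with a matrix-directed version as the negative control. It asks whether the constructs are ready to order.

Approving this design would label as a negative control a construct that might remove the signal at its source. NDI1 faces the matrix and makes hypoxia oxidize that compartment, reversing the normal response. Peroxide leaving it may explain the familiar intermembrane traces.

Support for this mechanism is limited, so first record matrix roGFP in rescued cells and NDI1-free wild type. Calculate the hypoxic minus baseline value of background-subtracted F400/F484. If only rescued cells show a reversible increase, make matrix scavenging a test condition and use a catalytically inactive scavenger as the control.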